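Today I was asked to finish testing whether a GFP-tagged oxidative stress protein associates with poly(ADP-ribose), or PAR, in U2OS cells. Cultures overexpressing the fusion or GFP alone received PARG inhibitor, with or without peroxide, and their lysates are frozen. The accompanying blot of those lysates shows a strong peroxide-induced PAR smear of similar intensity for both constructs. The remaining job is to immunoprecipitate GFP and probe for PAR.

Will there be polymer to bring down? That becomes a problem when the overexpressed protein suppresses PAR formation, as CHD6 does even with PARG blocked. Here the lysate blot already shows that the fusion cells induce PAR as well as the controls, so the planned immunoprecipitation is appropriate. I'll thaw the samples on ice with PARP and PARG inhibitors present, incubate equal amounts with anti-GFP beads, wash, and blot inputs and eluates for PAR and GFP. Enrichment over GFP alone would support association, whether direct or through a partner.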